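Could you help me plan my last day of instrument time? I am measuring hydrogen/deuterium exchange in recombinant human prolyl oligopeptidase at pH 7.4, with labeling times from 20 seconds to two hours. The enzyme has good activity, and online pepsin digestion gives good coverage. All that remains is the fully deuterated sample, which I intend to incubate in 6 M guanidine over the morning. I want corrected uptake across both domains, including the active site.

Plan for two tubes. Despite preferring short substrates, this enzyme can cut itself in guanidine, costing you peptides containing proline or alanine. Saturate one aliquot with a tight-binding inhibitor while it is still folded, and check that it is inactive. Add only solvent to the second, then denature and deuterate both.

Correct vulnerable peptides using the first tube. A covalent inhibitor may mask your catalytic peptide, so take that from the second if it remains detectable. The expected loss has not been quantified, so compare both runs against your undeuterated map.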